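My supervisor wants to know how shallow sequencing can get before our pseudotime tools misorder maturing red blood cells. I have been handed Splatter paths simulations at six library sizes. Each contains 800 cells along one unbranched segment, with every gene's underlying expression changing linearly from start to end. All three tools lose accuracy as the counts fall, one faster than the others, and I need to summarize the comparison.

Splatter can mislead a benchmark when added branches land near non-adjacent parts of the tree, creating false connections that trouble some tools more than others. Here there is one straight segment at every depth, so nothing can fold back or meet another branch. I can read the decline as sensitivity to sparse counts.

I will score each ordering with gamma = (C − D)/(C + D), counting concordant and discordant cell pairs against true order. Then I will plot gamma against library size and report where each tool becomes inadequate for our purposes.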